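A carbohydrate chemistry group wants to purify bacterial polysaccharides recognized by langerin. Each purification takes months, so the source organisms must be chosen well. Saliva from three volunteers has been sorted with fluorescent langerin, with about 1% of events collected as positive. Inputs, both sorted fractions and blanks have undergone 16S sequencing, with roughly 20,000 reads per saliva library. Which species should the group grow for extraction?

Screen both the well-measured, enriched taxa and those found repeatedly in positive fractions despite having no input reads.

To see why, let a taxon make up a share u of the input and bind with probability b. If a share f of all events is positive, its share of that fraction is p = b × u / f. Hence b = f × p / u, which ranks taxa whose u is reliably measured.

With f = 0.01, sorting can enrich a taxon up to a hundredfold. A perfect binder at one cell in 100,000 would average 0.2 input reads but 20 positive-fraction reads. Requiring input detection would usually erase it. Adding a pseudocount would merely make its score reflect the number chosen, so leave it unscored.

Nothing in the equation describes origin. An intact waterborne contaminant can carry a useful polysaccharide. Reagent DNA also recurs, however, so demote taxa with comparable levels in blanks or cell-number-matched negative fractions.

Finally, measure binding directly in pure cultures. Extract from those whose staining falls with 20 µg/mL mannan and also with 10 mM EGTA.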